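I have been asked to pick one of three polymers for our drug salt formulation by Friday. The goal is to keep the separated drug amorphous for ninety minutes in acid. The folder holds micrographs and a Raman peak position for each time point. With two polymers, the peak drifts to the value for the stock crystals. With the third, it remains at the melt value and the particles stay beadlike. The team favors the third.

Before ranking anything, I need to know what that stationary peak excludes. It argues against our stock crystal form. But the third polymer might be steering the drug into another polymorph whose peak coincides with the melt's, and crystals could fill those beads without reshaping them. I would then be rewarding a polymer that had failed. I don't know how likely that is, so I'll check directly.

I'll rerun all three in replicate, logging pH and taking wet samples from the tablet face, suspension and sediment at 5, 20, 45 and 90 minutes. Each goes straight between crossed polarizers, with the stage rotated so that extinction doesn't hide crystals. Raman on bright spots will help separate residual salt and excipients from new drug crystals. I'll also compare complete spectra with the melt, including the C–H stretches. Anything unfamiliar goes for powder diffraction, with any drying noted because it can change the form.

My ranking will use time to the first precipitated crystals of any form. The third polymer passes only if its full spectrum stays melt-like and I detect no order.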